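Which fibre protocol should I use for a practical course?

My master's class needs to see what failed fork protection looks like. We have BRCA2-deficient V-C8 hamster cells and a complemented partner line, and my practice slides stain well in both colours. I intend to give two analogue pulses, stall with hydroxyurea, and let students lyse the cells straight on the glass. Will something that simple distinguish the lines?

Accepted answer: The BRCA2 defect is what settles this. Stalled forks in V-C8 cells lose both nascent strands, so the label disappears from the degraded stretch and your students can measure a shorter tract. Lysing straight on the glass is suitable.

A more elaborate preparation becomes necessary when resection spares one labelled strand, which appears to happen under RAD52 inhibition. Antibodies still light up the remaining strand, making a damaged fork look protected until S1 nuclease digests it. Your demonstration does not depend on finding such a remnant, so leave that enzyme out.

Give each line 20 minutes of CldU and 20 minutes of IdU, wash, and apply 2 mM hydroxyurea for four hours. Prepare an unstalled dish and a stalled dish containing 50 µM mirin alongside. Hand out coded slides and have the class measure IdU only where it adjoins CldU. They should look for shortening in stalled V-C8 cells that is lessened by mirin or complementation. Rehearse once to check the timing with your stocks.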